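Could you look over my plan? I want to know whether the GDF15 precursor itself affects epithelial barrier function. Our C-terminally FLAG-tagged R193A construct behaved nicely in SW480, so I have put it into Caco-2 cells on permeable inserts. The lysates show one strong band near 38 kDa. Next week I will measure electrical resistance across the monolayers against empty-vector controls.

Check the medium first. R193A resists processing in SW480 but still yields mature-sized protein in Caco-2. Lysates hide this because even wild type appears there as precursor.

Scan the whole protein for two arginines separated by two residues. One such motif, at 209–212, is a possible but untested backup site.

Run reducing FLAG blots of medium from both lines carrying empty vector, wild type or mutant. Within each line, compare mature/(mature + precursor), using the 12–15 and 35–40 kDa bands. Credit resistance changes to precursor alone only if mature protein is negligible. Otherwise, change the line or construct.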